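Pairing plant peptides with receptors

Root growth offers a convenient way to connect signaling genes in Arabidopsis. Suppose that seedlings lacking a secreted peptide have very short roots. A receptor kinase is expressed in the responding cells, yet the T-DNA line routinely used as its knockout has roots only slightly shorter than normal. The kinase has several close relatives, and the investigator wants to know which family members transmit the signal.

Such measurements can arise in two quite different ways. Relatives may substitute for an absent receptor, or the supposed knockout may still make some receptor. Because a small amount of protein can sustain much of a response, root length alone cannot separate these explanations. Crossing family members together does not separate them either, since a partial allele can be enhanced by defects in its own pathway or a parallel one.

Unless the line has already been verified as null in seedling roots, begin by locating the insertion. An insertion in a promoter or intron can lower expression while leaving all the coding information available. A severe defect in flowers would not exclude this, as organs differ in how much protein they need.

Next, blot root extracts from seedlings of the age used in the assay. Include wild type and, where one exists, a confirmed null to identify background bands. Establish what the antibody recognizes, remembering that one raised against the C terminus cannot see an N-terminal fragment. Total transcript is a poor substitute and can even rise in a mutant.

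If any doubt remains, the decisive investment is a true null. Delete the coding region, or disrupt an essential exon common to all isoforms, and confirm that the protein has disappeared. An edited sequence alone is insufficient because shorter products may survive a frameshift.

Grow this null, the insertion line, the peptide null and wild type on the same plates. Record both the proportion of affected seedlings and their root lengths. Confirm the defect with an independent marker, such as a meristem reporter, and exclude background mutations by complementation or a second null.

If the receptor null resembles the peptide null, the original difference requires no redundant relative. This supports a common pathway without demonstrating binding or excluding a co-receptor. If it remains milder, combine it with mutations in the relatives. How much an old allele conceals cannot be predicted from other genes and must be measured in this comparison.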